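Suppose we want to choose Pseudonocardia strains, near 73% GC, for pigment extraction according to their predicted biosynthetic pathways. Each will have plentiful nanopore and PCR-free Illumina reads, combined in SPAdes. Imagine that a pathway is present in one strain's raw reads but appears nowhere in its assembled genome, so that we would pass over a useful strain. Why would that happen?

SPAdes builds its graph from short reads, then uses long reads mainly to resolve it. Completeness therefore depends on that graph. Above about 70% GC, whole clusters and over a tenth of the genome can disappear. Poor Illumina coverage or mishandled repeats may be responsible.

Either way, it follows that you should bypass the graph. Assemble the long reads alone, polish with short reads where needed, and align both assemblies as nucleotides. Since outcomes vary between labs, check each strain. Count the recovered, read-supported pathways before choosing strains for extraction.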